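A flat fluorescence curve seems to say that a water-pipe biofilm has stopped growing. Yet its cells may be multiplying inside clusters that stain only at the rim, probably because dye penetrates poorly. Bathing something in a chemical does not guarantee delivery to its interior.

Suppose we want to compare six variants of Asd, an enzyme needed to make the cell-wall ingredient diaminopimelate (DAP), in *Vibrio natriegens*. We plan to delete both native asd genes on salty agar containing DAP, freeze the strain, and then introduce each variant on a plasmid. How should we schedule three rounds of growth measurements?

Every date depends on an added chemical getting inside, and a barrier can leave its target unsupplied amid plenty. Here DAP corresponds to the dye, and the cell envelope to the cluster. Added DAP does not appear to rescue this species, possibly because import is poor, though uptake is unmeasured. Expect no strain to freeze.

Schedule the plasmid work first. Introduce a removable helper plasmid that continuously expresses asd1, then delete the chromosomal genes, asd2 last, making sure that the editing cannot target the helper. Confirm the deletions by PCR and sequencing, and bring in each variant before removing the helper. This standard strategy is untested here, so book the measurements only once the strains are verified.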